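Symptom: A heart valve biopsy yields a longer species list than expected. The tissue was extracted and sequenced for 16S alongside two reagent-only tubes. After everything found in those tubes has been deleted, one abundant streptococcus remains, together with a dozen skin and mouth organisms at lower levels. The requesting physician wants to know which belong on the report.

Most reagent contaminants average one template per PCR or fewer, so they can hit a biopsy reaction while skipping its blanks. Surviving deletion therefore proves little.

Restore the deleted rows, and verify that blanks divided before amplification agree on a dominant contaminant. Call its read count in the biopsy C. Keep organisms above C and drop those under 0.2 × C. Mark the remainder as likely, provided no blank shows them.

If there is no consistent dominant contaminant and load is low, run several PCRs from the extract, trusting only repeatable organisms that controls cannot account for.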